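An anion-exchange column is meant to reveal chain growth by holding longer chains back. But when an enzyme alternately adds neutral sugars and charged units, their effects on short chains can cancel. Product emerges with starting material, and the enzyme looks idle.

Magnetic resonance spectroscopy identifies chemicals by peak position. In mouse lumbar spinal cord, the peak conventionally called myo-inositol is probably mostly glycine, which resonates almost on top of it. Both methods give two substances one address.

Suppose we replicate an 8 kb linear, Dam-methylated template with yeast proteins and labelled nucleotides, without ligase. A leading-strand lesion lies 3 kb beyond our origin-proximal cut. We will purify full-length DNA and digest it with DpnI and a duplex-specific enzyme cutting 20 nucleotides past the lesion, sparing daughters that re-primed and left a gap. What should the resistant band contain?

Identity here rests on one band. Anything else that meets the entry requirements will be counted as the expected product.

| Part | Column | Spectrum | Digest |
|---|---|---|---|
| Readout | Retention | Peak position | Full-length resistance |
| Expected | Starting material | Myo-inositol | Re-primed daughters |
| Also present | Short products | Glycine | Lagging-strand daughters |

Expect a mixture that overstates re-priming. Analogy cannot supply the last entry: it is a particular fact, still unexplained, that some lagging-strand daughters resist a cut this close.

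Re-priming gaps can exceed 85 nucleotides, so stagger three different sites from about 20 to 85 nucleotides past the lesion. Digest with the nearest one, two or all three enzymes, then run native and denaturing dimensions. Re-primed daughters release a 3 kb stalled strand and a restart strand, whereas contaminants release Okazaki fragments of a few hundred nucleotides. A distant downstream cut cannot substitute, since both daughters are duplex there. Choose the shortest window that removes the fragments and keeps both long strands.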